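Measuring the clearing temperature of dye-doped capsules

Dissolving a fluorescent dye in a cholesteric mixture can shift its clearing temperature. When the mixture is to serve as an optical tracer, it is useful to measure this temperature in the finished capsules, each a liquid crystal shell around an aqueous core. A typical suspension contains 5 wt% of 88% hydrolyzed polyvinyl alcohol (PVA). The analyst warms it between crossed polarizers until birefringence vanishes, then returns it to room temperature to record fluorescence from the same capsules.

The return journey dictates the stabilizer. Grades of 80–89% hydrolysis serve well below clearing, but shells made with them may burst within seconds as the isotropic liquid turns cholesteric. For this measurement, substitute 5 wt% PVA of 98% hydrolysis or higher in both core and bath, heating to 90–95 °C to dissolve it. Such grades preserve the shells, though not their uniform reflection, and largely or wholly suppress the anchoring switch that precedes clearing. Since the evidence covers only one family of mixtures, confirm survival by counting doped capsules across one complete cycle.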